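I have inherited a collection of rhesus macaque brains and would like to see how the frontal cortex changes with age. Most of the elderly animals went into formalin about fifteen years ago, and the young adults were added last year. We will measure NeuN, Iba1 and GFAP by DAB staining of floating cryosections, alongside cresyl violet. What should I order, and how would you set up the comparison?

Most people would buy a popular rabbit monoclonal and optimize it on spare recent tissue. That could make your elderly animals appear to have lost their neurons, since some NeuN antibodies stop working after prolonged fixation. Clonality will not tell you which.

In human cortex, rabbit monoclonal Abcam ab177487 is usable after a year in formalin but can give almost nothing by five. Mouse monoclonal ab104224 can remain usable at twenty, so make it your first candidate. The human evidence is thin and varies among laboratories, and you must verify it in macaques.

Test both on your longest- and shortest-stored brains. Heat sections for 20 minutes in 10 mM citrate with 0.05% Tween 20, pH 6.0, using a boiling water bath. Start ab104224 at 1:5,000 for 18 hours at room temperature. Accept an antibody only if it labels neurons across the cortex at both extremes.

Storage can also weaken NeuN, Iba1 and cresyl violet while darkening GFAP. Obtain young and elderly brains with overlapping fixation times, because your present collection can barely separate aging from storage.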